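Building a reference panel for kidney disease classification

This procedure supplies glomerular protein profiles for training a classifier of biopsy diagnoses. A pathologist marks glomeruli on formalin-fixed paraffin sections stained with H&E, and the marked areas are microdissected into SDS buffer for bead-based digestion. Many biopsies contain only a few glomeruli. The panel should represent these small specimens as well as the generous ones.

1. Keep DTT and iodoacetamide out of the extract. Used at this stage on H&E material, they can lower peptide recovery as much as fivefold, probably through eosin, and the smallest biopsies would drop out of the panel.
2. Shake the cleared extract with 200 µg of beads and 2.5 volumes of acetonitrile for 10 minutes, so that protein stays behind when the liquid is removed.
3. Rinse twice with 70% ethanol, then with acetonitrile. Placing these rinses ahead of alkylation is what preserves recovery.
4. Take up the beads in 80 µL of 50 mM ammonium bicarbonate. Cysteines can now be treated safely with 10 mM DTT (50 °C) and then 20 mM iodoacetamide (22 °C, dark), for 45 minutes each.
5. Digest with trypsin and clean the peptides, because some SDS persists.
6. Record total peptide per tissue area before admitting a profile, since equalized injections mask poor preparations.

The supporting evidence covers only brain. Before committing biopsies, run both orders on surplus kidney and confirm that early rinsing brings stained yields close to unstained ones.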